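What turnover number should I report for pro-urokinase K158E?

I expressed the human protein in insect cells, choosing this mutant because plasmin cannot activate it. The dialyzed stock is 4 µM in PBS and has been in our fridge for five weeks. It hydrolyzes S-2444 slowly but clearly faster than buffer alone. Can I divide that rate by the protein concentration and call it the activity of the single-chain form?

Best answer: Not with that stock. Although K158E resists plasmin, it can still be cut after Glu158, apparently by urokinase itself. Weeks at 4 °C can activate a percent or two, swamping an intrinsic activity of a few tenths of a percent.

Purify again and, straight after dialysis, store in PBS, pH 7.4, with 10 mM benzamidine. Before every session, concentrate one aliquot, then remove the inhibitor by size exclusion, since any carryover lowers rates. Assay immediately at 37 °C with 100 nM protein and 50 µM substrate, including a blank and a two-chain standard. Discard the remainder.

Report the apparent active fraction, f = v/[kcat × E × S/(KM + S)], using your blank-corrected rate v, total enzyme E, substrate S and the standard's constants. Run gels with and without reductant too, because the column retains no power to separate activated enzyme. Reduced bands near 36 and 24 kDa reveal it.

Evidence for mutant activation is limited, and month-long protection is unproven, so follow f from day zero. Replace the batch if it climbs beyond replicate error.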